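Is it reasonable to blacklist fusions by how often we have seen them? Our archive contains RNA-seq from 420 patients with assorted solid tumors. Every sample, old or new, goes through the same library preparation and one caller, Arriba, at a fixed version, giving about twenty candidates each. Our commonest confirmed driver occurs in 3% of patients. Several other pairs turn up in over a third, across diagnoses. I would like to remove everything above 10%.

Yes, go ahead. Simple counting gets into trouble when the archive pools the outputs of several callers. One program producing a flood of false calls can then make a real fusion appear common, and the filter deletes it even from a sample where the other programs agree. In that setting, you have to establish agreement before counting patients.

Your archive and your new cases come from the same single caller, with a modest output. Your table therefore already measures how often that program reports each pair under your conditions. There are no contributions to separate and no votes to take.

Standardize the gene names, count each patient once per pair, and divide by 420. Remove pairs found in more than 42 patients. That limit sits comfortably above your commonest driver at 3%, and it will catch the pairs you see in a third of the archive. As usual, send known pathogenic pairs for review regardless of frequency, and check that your positive controls survive. Rare false calls will still get through, so examine read support and likely read-throughs among the remaining candidates.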